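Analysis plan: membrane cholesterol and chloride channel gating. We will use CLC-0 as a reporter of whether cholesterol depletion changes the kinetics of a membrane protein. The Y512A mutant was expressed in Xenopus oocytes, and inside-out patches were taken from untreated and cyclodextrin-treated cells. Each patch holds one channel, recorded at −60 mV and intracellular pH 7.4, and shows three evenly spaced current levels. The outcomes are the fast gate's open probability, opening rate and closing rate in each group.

The construct is Y512A, which still shuts its slow gate frequently under these conditions despite its reputation for suppressed inactivation. Some slow closures last under 200 ms and blend into the tail of the fast closures, so deleting visible gaps will not clear them. They lower the apparent open probability and opening rate, and an effect of cholesterol on the slow gate could therefore be misread as an effect on the fast gate.

Each patch will be processed as follows.

1. We will view a copy filtered at about 5 Hz to expose slow closures, and idealize a separate 100 Hz copy into zero, one or two open pores.
2. We will plot the cumulative distribution of zero-current dwells on semilogarithmic axes and fit its initial straight portion for the time constant τ₀.
3. We will delete every zero-current event longer than 5τ₀, together with all its time and its entry and exit transitions. We expect a cutoff near 50 ms, but will set it for each patch because treatment may change τ₀. This costs under 1% of true fast closures.
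4. From the remaining times T at each level, we will calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. With Nᵢⱼ counting steps from level i to j, the per-pore opening rate will be α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate will be β = (N₂₁ + N₁₀)/(2T₂ + T₁). We will correct for missed events if dwells approach the filter's dead time.
6. We will check that occupancies match (1−Po)², 2Po(1−Po) and Po², that τ₀ ≈ 1/(2α), and that N₁₂/T₁ does not clearly exceed α.

For both groups, we will report the fraction of time excluded and the results for cutoffs from 4τ₀ to 10τ₀. No cutoff catches slow closures as brief as fast ones, so failed checks will prompt a model with explicit inactivated states.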